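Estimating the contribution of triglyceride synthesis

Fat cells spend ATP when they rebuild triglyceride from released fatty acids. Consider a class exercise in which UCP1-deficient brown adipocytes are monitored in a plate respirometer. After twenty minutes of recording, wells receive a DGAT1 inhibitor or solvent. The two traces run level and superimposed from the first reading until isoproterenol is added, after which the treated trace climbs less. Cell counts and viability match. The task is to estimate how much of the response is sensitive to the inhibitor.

Begin by inspecting the stretch of trace around the inhibitor injection. Some compounds raise resting oxygen consumption, as thapsigargin can in adipocytes. An increment measured from that raised level looks small even when stimulated respiration is normal, and the response must then be measured from the untreated rate.

Here the traces stay level across the injection. The rate just before stimulation equals the untreated rate, so the ordinary calculation applies.

For each well, average the last few readings before isoproterenol and subtract that value from the peak. Average these increments within each group, then calculate:

Sensitive fraction = 1 − (mean increment with inhibitor / mean increment with solvent).

A value of zero means that the response is intact, and a value of one means that it is abolished. Estimate the uncertainty from independent cultures.

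Because the treated cells start at the same rate, reach a lower peak and remain viable, the result supports a role for DGAT1 in the response. Adding oligomycin after the peak checks that the extra respiration is ATP-linked, as lipid cycling requires.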